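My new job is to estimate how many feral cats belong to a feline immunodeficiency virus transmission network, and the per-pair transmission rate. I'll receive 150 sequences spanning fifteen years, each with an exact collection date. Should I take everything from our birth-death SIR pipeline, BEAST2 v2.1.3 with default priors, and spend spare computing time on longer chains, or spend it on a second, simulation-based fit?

Uncertain tip dates would be the usual concern, but these are exact. What catches my eye is that both targets, size N and rate β, reach early growth through a single product. When errors can offset each other like that, a stable fit needn't be an accurate one.

This pipeline can overshoot N around fivefold and undershoot β around tenfold after converging, so longer chains are unlikely to help. The cause is unsettled, other groups' results are inconsistent, and I can only suspect it in cats. If it applies, I'd greatly exaggerate the network.

I'll take the second route, using approximate Bayesian computation with a tree-shape kernel to score similarity to my dated tree. That means about ten simulated trees per proposal, pruned to 150 tips, for about 10,000 steps. Removal and sampling rates stay with BEAST2, which tends to handle them better. Before choosing which N and β to report, I'll try both methods on simulated cat outbreaks of known size.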